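A virologist naturally assumes that more infection means more glow from a fluorescent reporter virus. But when the virus fuses and kills cells, the dying ones go dark. Count green cells, and you put the most advanced infections in the uninfected column.

A fly geneticist makes a similar bet on a stress reporter. After a long bout of induced killing and a recovery period, it lights up survivors, while dying cells are dim, probably because death depletes it. Both people lose the signal at the severe end.

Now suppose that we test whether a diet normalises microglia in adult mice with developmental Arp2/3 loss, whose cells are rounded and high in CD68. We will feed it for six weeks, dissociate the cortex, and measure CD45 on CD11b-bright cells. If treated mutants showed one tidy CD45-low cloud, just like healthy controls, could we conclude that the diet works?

Ask who gets into that plot. We admit only cells that retain a normal marker, and if severe change removes it, those admitted will look reassuring whatever we do. CD11b is our green glow, our stress reporter. We could credit a useless diet with a cure.

And here is something you couldn't deduce, known from one model and still unexplained. Without any treatment, these reactive microglia can stay CD45-low, while splitting into CD11b-high and markedly CD11b-low populations. There may have been no CD45 rise to reverse, and our gate hides the second cloud.

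So include untreated mutants. Take live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and open up the whole CD11b axis. Within the CD45-low band, calculate each mouse's CD11b-low fraction, which should shrink if the diet corrects the split.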